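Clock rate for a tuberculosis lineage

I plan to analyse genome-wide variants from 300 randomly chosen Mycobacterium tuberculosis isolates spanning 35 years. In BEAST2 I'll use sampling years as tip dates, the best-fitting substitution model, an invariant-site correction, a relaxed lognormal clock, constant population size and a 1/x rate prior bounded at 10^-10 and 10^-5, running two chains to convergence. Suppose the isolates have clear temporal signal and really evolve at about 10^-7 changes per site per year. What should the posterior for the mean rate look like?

Your bacteria should gain roughly 0.4 substitutions per genome per year, so lineages sampled at opposite ends of the window have had time to differ in accumulated change by about 15. With 300 isolates and clear temporal signal, the likelihood has real information about the rate.

I would first consider whether the priors could overrule that information. A 1/x prior gives equal weight to each decade, and your bounds lie three decades below and two above the true value, so it neither crowds nor truncates the answer. Across a plausible posterior, its pull is slight. Constant population size is probably an imperfect description, and it can shift node ages and hence the rate. To dominate, though, it would need the dates to constrain the rate only weakly, which is contrary to your premise. A modest shift is plausible, but an order of magnitude is not.

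From the bacterium's side, calendar time is also uneven. It may replicate in a cavity, sit quietly in a granuloma, and then pass through culture and a freezer. Variation within hosts is part of the average you want, and the relaxed clock accommodates it. Freezing effectively stops the clock at isolation, which is the date you are using, and a few weeks of culture should add much less than one fixed change on average. Only years of serial passage would appreciably erode a signal of 15 changes, and nothing here suggests that.

You should see a single, well-defined peak near 10^-7 changes per site per year, far narrower than the prior and well clear of both bounds, with the two chains agreeing. As a rough guide, I would expect a 95% interval extending a few tens of percent either side, perhaps 0.7 to 1.3 × 10^-7, with the exact width depending on the tree and the variation among branches.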